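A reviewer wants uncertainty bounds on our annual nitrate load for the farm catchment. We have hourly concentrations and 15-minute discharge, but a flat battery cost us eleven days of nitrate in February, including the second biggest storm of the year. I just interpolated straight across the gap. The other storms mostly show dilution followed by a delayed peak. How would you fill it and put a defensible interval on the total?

I'd fill the gap with a regression trained on your other storms, then get the interval by testing it on artificial gaps. A straight line misses both the dilution and the delayed peak, so your current estimate could be biased either way.

Model log concentration using log discharge, its rate of change, season and antecedent flow, with lagged discharge to capture the delayed peak. Try lags of 3–48 hours in a generalised additive model. Correct for back-transformation bias, and taper the residuals at each edge into the gap so the fill joins the observations. Multiply by measured discharge and sum. If the model reproduces storms poorly, scale the concentration patterns from several comparable winter events to the pre-gap level instead.

Next, hide eleven-day blocks containing sizeable storms, refit without each, and compare predicted with measured load. Apply the observed-to-predicted ratios to your gap estimate to get its plausible range. With only a handful of storms, supplement this by bootstrapping whole events, including their residuals. Treating hourly errors as independent would make the interval far too narrow. Hold out the biggest storm too, as your best test at high flow.

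For the annual total, run about 5,000 Monte Carlo draws combining gap error, sensor error from your grab sample comparisons, and rating curve error from your gaugings. Draw one rating curve per realisation and one sensor bias per calibration period, because these errors don't average away. Report the median and the 2.5th and 97.5th percentiles. Discharge may well dominate: if the gap carries 12% of the load and is uncertain by 25%, it contributes only 3% to the total.

Give the reviewer the share of annual flow and load in the gap, a plot of the fill, and the straight-line total for comparison. Check the farm records as well, since fertiliser or slurry spread just before that storm would justify a separate high scenario.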